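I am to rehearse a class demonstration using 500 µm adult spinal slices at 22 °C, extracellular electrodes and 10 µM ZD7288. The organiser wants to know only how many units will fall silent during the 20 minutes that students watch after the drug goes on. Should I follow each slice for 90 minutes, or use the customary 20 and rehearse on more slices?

A short, fixed window makes me wary, because it lumps slow responders with those that cannot respond. Stimulated horse white cells, for unknown reasons, reach peak oxidant output so late that a recording timed for pigs makes them seem feeble.

My slices invite that mistake, since ZD7288 can need 70–90 minutes to block Ih almost completely. To identify Ih-dependent neurons, I would measure at 85–90 minutes, ideally after timing block of the current itself.

But the error requires treating an early count as the eventual one, and I am being asked only what students will see. A neuron that stops after an hour is correctly counted as still firing while they watch. I will use the customary 20 minutes and report how many units fall silent in that time.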